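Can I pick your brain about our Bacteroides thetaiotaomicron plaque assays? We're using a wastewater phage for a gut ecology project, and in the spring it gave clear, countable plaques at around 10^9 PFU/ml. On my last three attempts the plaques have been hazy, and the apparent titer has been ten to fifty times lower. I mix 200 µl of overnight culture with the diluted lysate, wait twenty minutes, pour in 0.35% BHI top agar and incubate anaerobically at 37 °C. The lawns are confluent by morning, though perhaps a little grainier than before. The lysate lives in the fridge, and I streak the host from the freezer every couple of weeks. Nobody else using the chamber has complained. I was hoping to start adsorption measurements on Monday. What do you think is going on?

I suspect your host population has shifted. B. thetaiotaomicron phase-varies its capsules and other surface proteins, which determine phage susceptibility. A restreak can give you a largely resistant population that grows through the plaques, making them hazy and lowering the apparent titer.

Before Monday, titer the lysate on cultures from four to six separate colonies and one inoculated directly from your oldest freezer stock. If clarity and counts differ between them, it's the host. Freeze single-use aliquots of the best culture and start from those each time.

Host condition is the next possibility, so include a mid-log culture (OD600 about 0.3 to 0.5) alongside your overnight. Use fresh, prereduced medium with hemin and cysteine, and top agar cooled to about 45 to 50 °C. Check an oxygen indicator too, since other people's strains may be more forgiving.

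If plaques come back clear but counts stay low on every culture, the lysate has probably decayed, and you should amplify a fresh stock from a clear plaque. Decay alone wouldn't explain the haze.

I'd hold the adsorption measurements until clear plaques return, because a mixed host will distort the rate. If the drift recurs, a strain locked to one permissive capsule is worth getting.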